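A few dozen nanolitres of tracer, injected into a young mouse's descending brain pathways, miss the earliest-born cortical neurons. If unmarked neurons are all assigned to the class that projects within the forebrain, the two classes' birth order can appear reversed.

Similarly, a fluorescent activation reporter misses most activated fibroblasts in a recently injured heart, probably through delay, leaving them among the supposed resting cells. Each method silently moves its misses into the other category.

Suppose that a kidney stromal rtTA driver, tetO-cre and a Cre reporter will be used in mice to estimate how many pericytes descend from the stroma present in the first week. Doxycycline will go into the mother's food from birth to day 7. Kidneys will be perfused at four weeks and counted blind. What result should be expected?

An estimate of origin can be only as complete as the initial marking, since missed founders leave unmarked descendants. Here the drug stands in for the tracer, and unmarked pericytes become the other category. If 80% came from the stroma but only a quarter of founders were marked, the count would be about 20%.

Suspect such an underestimate. In newborn lung, maternal chow reportedly labels poorly, probably because little drug arrives in milk. The evidence is slight, and kidney may differ.

Pilot the lung regimen beside chow alone: inject the pups intraperitoneally with 100 mg/kg doxycycline on the day of birth, then maintain the mother on 625 mg/kg chow. At day 7, count the labelled fraction of driver-expressing cells, and adopt chow alone only if it gives comparably high coverage.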